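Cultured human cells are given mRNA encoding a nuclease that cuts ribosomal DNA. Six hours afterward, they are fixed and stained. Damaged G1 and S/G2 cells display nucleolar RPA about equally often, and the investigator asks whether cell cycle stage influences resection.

The only observation comes after hours of nuclease exposure.

**Question 1. Why might the groups match?**
Answer: S/G2 cells resect within 2 hours, but G1 cells begin catching up around hour 4, masking the difference.

**Question 2. Which design would reveal stage dependence?**
Answer: Collect at 0, 1, 2, 4 and 6 hours, and compare RPA-positive fractions of similarly damaged cells primarily at 1–2 hours.

**Question 3. How should G1 signal that appears only late be reported?**
Answer: Treat it separately, as resection after prolonged exposure. Continued cutting is a plausible but unproven cause.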